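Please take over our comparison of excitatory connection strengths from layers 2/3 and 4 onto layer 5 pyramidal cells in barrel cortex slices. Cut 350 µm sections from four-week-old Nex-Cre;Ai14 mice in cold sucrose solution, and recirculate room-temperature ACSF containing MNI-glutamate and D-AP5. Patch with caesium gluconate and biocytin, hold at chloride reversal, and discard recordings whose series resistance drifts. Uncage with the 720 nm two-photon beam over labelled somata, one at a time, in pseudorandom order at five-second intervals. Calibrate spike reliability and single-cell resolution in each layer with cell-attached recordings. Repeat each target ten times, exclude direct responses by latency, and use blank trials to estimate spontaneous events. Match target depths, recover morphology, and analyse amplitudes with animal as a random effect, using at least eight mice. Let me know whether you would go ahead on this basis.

An inward current after uncaging could come from the intended synapse, from glutamate reaching the recorded cell, or from an unrelated spontaneous event. Direct activation deserves most thought, because layer 5 apical dendrites pass through both target layers. However, direct currents begin almost with the light, whereas synaptic currents must wait for a presynaptic spike and transmission. Your cell-attached recordings provide that timing, so latency exclusion is workable, and the small two-photon volume limits overlap. Ten repeats and blank trials should distinguish consistent connections from chance events.

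A layer difference could also arise if one population fired more readily, or if neighbouring cells were recruited. Calibrating reliability and resolution separately in each layer addresses this directly, and the same traces will show any multiple spikes. Nex-Cre labelling restricts targets to excitatory neurons, while holding at chloride reversal minimises inhibitory currents.

MNI-glutamate antagonises GABA-A receptors at the concentrations needed for two-photon work, so recurrent excitation could conceivably masquerade as direct connectivity. Here, though, you activate single cells five seconds apart with NMDA receptors blocked, and one cell's spike rarely fires another excitatory neuron. Network bursts would also be conspicuous. Recirculation should accumulate little uncaged glutamate, given the tiny volume photolysed, and pseudorandom ordering spreads any drift across both layers.

Finally, slicing cuts axons, and dendritic filtering attenuates distant inputs despite caesium. Cut axons mainly reduce the number of connections found, rather than their amplitudes, and matched depths and recovered morphology help you judge that. Filtering and room temperature define what is being compared, namely AMPA-mediated currents reaching the soma under these conditions, which is a legitimate measure of connection strength.

I would go ahead as planned. I am reasonably confident that the risk of a spurious layer difference is low, because the plausible sources of false responses are either measured by your calibrations or limited by the recording conditions, and none justifies changing the protocol.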